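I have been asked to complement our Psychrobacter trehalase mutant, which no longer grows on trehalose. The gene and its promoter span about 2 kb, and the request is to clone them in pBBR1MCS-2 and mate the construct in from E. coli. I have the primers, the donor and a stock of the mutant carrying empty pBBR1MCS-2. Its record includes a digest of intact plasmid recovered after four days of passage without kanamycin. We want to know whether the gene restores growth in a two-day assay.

My first question is whether this backbone will be maintained. Despite its broad-host-range label, pBBR1MCS-2 can fail to replicate in Psychrobacter, and then no improvement to the mating will give true transconjugants. The evidence is limited and laboratories disagree, since the plain vector supports complementation in at least one strain. With an untested recipient, I would start with a shuttle carrying a native Psychrobacter replication module and try it empty before cloning.

However, that check has effectively been done for the plain vector. Intact plasmid came back out of this very mutant after unselected passage lasting longer than my assay. It replicates here, so a new replicon would gain me nothing. I will use pBBR1MCS-2 as requested.

1. I will amplify the gene with its promoter, clone it in E. coli and sequence the insert.
2. I will move the construct into our donor and mate it with the plasmid-free mutant, following the procedure that produced the empty-vector stock.
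3. I will select on kanamycin with our usual donor counterselection, plating each parent alone as a control.
4. I will purify several transconjugants and confirm both the construct and the chromosomal deletion.
5. I will grow independent cultures of the complemented mutant, the empty-vector mutant and the wild type on trehalose for two days. A second carbon source that all three can use will show whether the inocula were healthy.

If the gene restores growth and the empty vector does not, I can attribute the defect to the missing trehalase. If growth stays poor, I will look at expression of the insert and at effects of the deletion on neighboring genes. The PCR can go on today.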